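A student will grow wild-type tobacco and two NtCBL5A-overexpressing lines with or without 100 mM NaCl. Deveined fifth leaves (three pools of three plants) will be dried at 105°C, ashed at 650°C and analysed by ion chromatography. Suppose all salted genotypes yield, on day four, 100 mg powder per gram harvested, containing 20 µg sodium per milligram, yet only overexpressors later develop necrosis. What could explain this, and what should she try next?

Let's first ask whether dry weight hides a difference in hydration. Every genotype gives 100 mg of dried powder per gram, so each holds 2 mg sodium in about 0.9 mL water, roughly 97 mM. Water content therefore hides nothing here.

Next we follow the handling. Drying leaves sodium behind. Ashing at 650°C can lose a little to vapour or crucible surfaces, and vessels can add traces, but neither should selectively erase a genotype difference at 2% sodium. Deveining discards vein sodium, although it keeps the lamina we care about. Grinding and ashing do erase location, averaging vacuoles, cytosol, cell walls and local hot spots. Since vacuoles hold most of the water, cytosolic sodium could differ severalfold with little change in our total.

So we can trust the equal day-four totals. Most likely, the overexpressors compartmentalize sodium less safely or respond more destructively to the same load, perhaps through disturbed CBL-CIPK signalling. She should compare NaCl with sodium-matched sulfate, chloride-matched KCl and iso-osmotic mannitol to identify the trigger. She can then sample up to lesion onset for later sodium accumulation, potassium, calcium and reactive oxygen, and localize sodium in still-living tissue or by cryogenic elemental imaging.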